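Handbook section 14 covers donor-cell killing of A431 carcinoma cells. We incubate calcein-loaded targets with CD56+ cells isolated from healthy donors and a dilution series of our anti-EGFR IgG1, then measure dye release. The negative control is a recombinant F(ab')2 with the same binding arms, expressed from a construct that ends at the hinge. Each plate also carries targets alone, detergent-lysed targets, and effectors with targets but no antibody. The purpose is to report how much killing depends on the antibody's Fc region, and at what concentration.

1. Use the F(ab')2 wells as the Fc-independent baseline, as usual. A negative control can mislead when it is a deglycosylated whole antibody, which may look inert in receptor-binding and NK92 assays yet drive substantial killing by more sensitive primary cells. That reagent still has an Fc and may contain traces of glycosylated parent. Our construct ends at the hinge, so neither source of activity is present.

2. Rest the isolated effectors overnight, then incubate about five per target for three hours. Isolated CD56+ cells give more consistent lysis than unfractionated mononuclear cells.

3. Run the IgG and fragment at matching molar concentrations within each donor, because the proteins differ in mass and donors differ in sensitivity. Begin with tenfold steps covering 0.0001 to 1,000 ng/ml of IgG, and drop uninformative low doses after a pilot.

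4. Calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release). This corrects for dye leakage and puts plates on a common scale.

5. Subtract the lysis in wells containing effectors and targets without antibody from both series. Donor cells kill some targets unaided, and this step removes that contribution.

6. Subtract the corrected fragment value from the corrected IgG value at each dose, and report the difference as Fc-dependent lysis. The fragment will usually lie near zero. Any effect it has cannot come from an Fc, so removing it discards none of the killing you want to measure.

7. Fit a four-parameter logistic curve to that difference, and confirm that both plateaus are present. Without them, the fitted parameters are only approximate.

8. Record the EC50 and maximum for each donor before summarizing, so that variation between donors remains visible. No further correction for the control is needed.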